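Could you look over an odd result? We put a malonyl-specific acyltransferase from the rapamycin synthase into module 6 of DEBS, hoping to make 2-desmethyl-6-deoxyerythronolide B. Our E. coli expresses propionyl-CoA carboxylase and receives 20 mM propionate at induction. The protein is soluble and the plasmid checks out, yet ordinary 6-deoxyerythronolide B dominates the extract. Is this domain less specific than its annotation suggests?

A product ratio reflects the substrates available as well as the enzyme's preference. Your feed generates plenty of methylmalonyl-CoA, but E. coli keeps malonyl-CoA low, so a correctly annotated domain can still make mostly methyl product. Treat its specificity as undetermined until you have changed the supply.

1. Introduce the Rhizobium trifolii malonate importer MatC and malonyl-CoA ligase MatB. Feeding malonate does little without them.
2. Grow in rich defined medium to OD600 0.6 and cool to 18 °C. Add 0.1 mM IPTG and 20 mM each of propionate and neutralized sodium malonate. Your other modules still need the propionate.
3. Include controls lacking matBC, malonate or both, and harvest after six days.
4. Report both titres and their molar ratio. Look for a gain in desmethyl titre that requires the genes and malonate together.

Judge the domain from the fully supplemented culture. A hundredfold shift is possible and could reverse which product dominates, but the evidence is narrow and titres may stay modest. If your ratio hardly changes, verify by LC-MS that malonyl-CoA rose before investigating folding or ketosynthase gatekeeping.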